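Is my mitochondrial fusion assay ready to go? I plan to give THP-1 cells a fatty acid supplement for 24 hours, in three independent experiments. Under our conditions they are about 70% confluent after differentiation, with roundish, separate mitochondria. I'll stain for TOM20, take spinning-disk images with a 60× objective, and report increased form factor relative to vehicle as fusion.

Best answer: Look at your last step, where a shape becomes the name of a process. Anything else that makes that shape will be included under the name. People mapping radioactive particles with gas detectors run into this when dust and air pockets make convincing hotspots, probably by discharging, and inflate their counts.

Your false positives would be buds, dumbbells and fragments too close to resolve. Roundish mitochondria score about 1, the lowest possible value, so nearly any disturbance pushes them towards what you're calling fusion.

From that starting point, form factor can go up during fragmentation, probably through budding. There's modest evidence for this in primary macrophages under lactic acidosis, so treat it as something to check in THP-1 cells. Before running, add wells for electron microscopy at 24 hours, and measure the longest diameter of 100–150 profiles per condition across your experiments. Longer profiles plus continuous tubules support elongation, while smaller ones favour fragmentation. If you can't measure size independently, report only reduced circularity.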